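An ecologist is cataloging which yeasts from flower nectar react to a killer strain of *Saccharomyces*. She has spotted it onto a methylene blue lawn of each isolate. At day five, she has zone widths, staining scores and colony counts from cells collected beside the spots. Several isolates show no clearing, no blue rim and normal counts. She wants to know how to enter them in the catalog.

Clearing, staining and colony counts all register inhibition or death. A cell that elongates but keeps dividing fills the lawn, stays unstained and forms a colony. All three readings can therefore miss it together, so shape needs its own measurement.

Keep the plates and watch for white, raised halos. Timing is uncertain, so let a known halo-forming pair set the endpoint. Under a microscope, calculate elongated cells divided by normal cells beside the killer, beside its toxin-cured derivative and far from both. Enrichment only beside the killer counts as a response. Until then, enter "no killing detected; morphology not assessed."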